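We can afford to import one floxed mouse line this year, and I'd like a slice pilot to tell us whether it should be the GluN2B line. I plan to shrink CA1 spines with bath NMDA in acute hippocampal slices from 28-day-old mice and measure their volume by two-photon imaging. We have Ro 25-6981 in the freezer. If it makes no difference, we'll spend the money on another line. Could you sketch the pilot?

Base the purchase on conantokin-G, a competitive antagonist at the GluN2B glutamate site. Shrinkage in your preparation requires GluN2B, yet survives Ro 25-6981 at a dose that halves NMDA receptor current, so your pilot would reject the right line.

Start 2 µM conantokin-G or vehicle 40 minutes before recording and maintain it throughout. Take baseline images, give 20 µM NMDA for 3 minutes, and track those spines for an hour. Expect about 15% volume loss with vehicle and a few percent with the drug. With that pattern, import the GluN2B line for genetic confirmation.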